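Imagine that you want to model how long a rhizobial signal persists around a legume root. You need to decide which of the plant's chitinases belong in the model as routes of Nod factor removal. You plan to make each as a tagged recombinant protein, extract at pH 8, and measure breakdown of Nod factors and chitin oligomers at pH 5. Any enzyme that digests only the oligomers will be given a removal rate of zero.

A chitinase that is able to cut Nod factors can show no sign of it under those conditions, while still cutting chitin oligomers. Your zero could therefore delete a real route from the model. It is tempting to blame the acid, though losses during purification or a reaction too slow to register are also plausible.

So how do you earn that zero? Take a single cell pellet and process half your usual way. With the other half, start with what works for the Medicago enzyme MtCHIT5b. Extract and elute at pH 7.5, add an equal volume of glycerol at once, bring the mixture to pH 7 and use it fresh. Now give equal amounts of both preparations twelve hours with substrate, in pH 5 acetate and in pH 7 phosphate. Carry empty-vector and oligomer controls throughout. Look for fragments by HPLC and verify their masses.

Where a change reveals cleavage, use it for your measurements. Enter zero only after additional enzyme and other Nod factors also draw a blank, with a known hydrolase such as MtNFH1 working beside them.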